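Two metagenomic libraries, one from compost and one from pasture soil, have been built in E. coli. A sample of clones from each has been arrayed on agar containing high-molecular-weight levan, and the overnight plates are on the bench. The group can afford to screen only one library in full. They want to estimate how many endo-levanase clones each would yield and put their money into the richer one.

The natural first move is to count clear halos, divide by the clones tested and multiply by library size. That estimate assumes that active clones clear the agar, so consider how a zone forms.

Enzyme spreads outward from a spot, making digestion greatest nearby and negligible far away. Partly digested levan can scatter more light than intact levan, and clearing probably comes only when the longer fragments are cut too. A concentrated source can therefore give a clear centre with a turbid rim. A colony that releases little of its enzyme may give only turbidity, however active that enzyme is. **It follows that both changes must count as candidates**, or a rich library could appear empty.

Since appearance cannot identify products, the count also needs a chemical check.

1. Respot 5 µL of each candidate's overnight culture on LB agar with 5 g/L dialysed levan, adding 0.5 mM IPTG if needed. Include the empty vector and, ideally, about 20 µg of purified endo-levanase in 5 µL.
2. Leave overnight at room temperature, then log turbidity and clearing separately.
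3. Take plugs under the growth, inside each zone, at its edge and far off. Melt them at 100°C.
4. Put 0.5 µL of each on a silica thin-layer plate with levan, fructose, sucrose, 1-kestose and nystose standards.
5. Develop twice in a fume hood with chloroform, methanol and water (90:65:15 by volume).
6. Dip in 3% urea and 1 M phosphoric acid in water-saturated butanol, and heat for 10 minutes at 120°C.

Internal cuts create many chain lengths, so look for a ladder above the origin that distant and empty-vector plugs lack. Fructose alone points to exo-cleavage, but extended endo-digestion also accumulates small sugars, so settle ambiguous clones with a liquid time course.

Expected yield = library size × confirmed clones ÷ clones tested.

The optical pattern rests on one enzyme and one levan of roughly 5 MDa. Verify it on a pilot plate before committing the budget.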